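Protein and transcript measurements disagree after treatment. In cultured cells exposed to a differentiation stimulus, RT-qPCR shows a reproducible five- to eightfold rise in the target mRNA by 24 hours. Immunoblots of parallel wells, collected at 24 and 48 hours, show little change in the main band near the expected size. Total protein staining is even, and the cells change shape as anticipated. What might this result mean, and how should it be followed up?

The likeliest explanation is that protein is lagging behind the mRNA. A large, stable pool changes slowly, so 48 hours may be too early. First, though, run a twofold lysate dilution series, because a saturated band could hide a real increase.

If the signal is linear, I'd work through these possibilities:

- The protein rises later. Collect RNA and protein at 0, 24, 48, 72 and 96 hours, with matched untreated wells.
- The main band isn't your target. An abundant off-target can outshine a scarce protein, so check a longer exposure for fainter bands that rise with treatment. Test which band falls after verified knockdown or knockout in stimulated cells. A second antibody helps if it targets an unrelated region, since overlapping immunogens can give the same wrong band, even from different suppliers.
- The new protein isn't in your lysate. Lyse directly in SDS buffer to capture nuclear or cytoskeletal material, and test the medium if it could be secreted.
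- The qPCR overstates the relevant transcript. Confirm with two stable reference genes and primers for the isoform your antibody detects. A large fold change from a very high Ct may still mean little mRNA.
- Turnover rises or translation is restrained. Compare a cycloheximide chase, or four to six hours of 10 µM MG132, in treated and untreated cells. If turnover is unchanged, try polysome profiling.

The dilution series and longer time course will settle the most for the least work. Until the band is validated, report induction of the transcript without claiming post-transcriptional regulation.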